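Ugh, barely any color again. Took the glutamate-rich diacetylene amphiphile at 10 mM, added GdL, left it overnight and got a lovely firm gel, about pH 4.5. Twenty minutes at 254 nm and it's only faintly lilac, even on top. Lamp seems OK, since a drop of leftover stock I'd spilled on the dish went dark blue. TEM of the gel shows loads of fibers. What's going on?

Most likely acidifying has left the diacetylenes in the wrong alignment to polymerize. Neutralizing the glutamates strengthens assembly, but the reaction seems to need a particular packing that a firm gel doesn't guarantee, and TEM can't show that difference. Your stock never saw GdL, though drying may also have helped the spill.

Irradiate wet stock at pH 7, fresh gel and a dried gel smear side by side, uncovered, for five minutes.

1. If wet stock turns blue, acidification is spoiling the packing. Skip the GdL, since a runny solution can already contain reactive fibers. The best pH depends on the sequence, so compare color at pH 5, 7 and 9. If you need a gel, set PEG around the fibers at the best pH, or try 10 to 20 mM calcium chloride and recheck the color. You could also polymerize first, though acidifying may turn it red.
2. If only the smear turns blue, the hydrated fibers need better ordering. Heat the stock to 70 to 80 °C and cool slowly before retesting.
3. If fresh gel now turns blue, a lid or distance was limiting the dose.

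If nothing helps, blend in 10 to 20 mol% of the parent diacetylene acid.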